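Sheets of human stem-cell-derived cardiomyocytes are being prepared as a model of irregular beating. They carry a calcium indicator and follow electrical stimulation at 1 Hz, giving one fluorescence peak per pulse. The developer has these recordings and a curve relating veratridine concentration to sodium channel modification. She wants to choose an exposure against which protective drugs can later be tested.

An unpaced calcium peak can reflect loading built up over many beats. A simple model shows why this matters for dose.

At a concentration C well below the half-maximal value K, the modified channel fraction is roughly C/K. Suppose that full modification would raise sodium by q per beat, and that the cell clears a fraction r of its excess sodium each cycle. Entry balances removal when the excess equals qC/(rK).

Excess sodium favors calcium loading through sodium/calcium exchange. If spontaneous release begins at an excess S, the threshold is C = K × rS/q. Slow clearance and large persistent entry therefore put it far below K. This probably explains why about 20 nmol/L can disturb paced adult mouse myocytes, while micromolar doses overload them irreversibly.

Since r, S, and q are unknown, find the threshold experimentally. Start near 20 nmol/L, wait over two minutes, and count off-stimulus peaks for 50 continuous seconds. Step upward gently if none appear, and downward if cells deteriorate. Keep a dose that sustains events through a full-length run. The mouse evidence is sparse and may not transfer, so check untreated sheets for spontaneous beats too.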